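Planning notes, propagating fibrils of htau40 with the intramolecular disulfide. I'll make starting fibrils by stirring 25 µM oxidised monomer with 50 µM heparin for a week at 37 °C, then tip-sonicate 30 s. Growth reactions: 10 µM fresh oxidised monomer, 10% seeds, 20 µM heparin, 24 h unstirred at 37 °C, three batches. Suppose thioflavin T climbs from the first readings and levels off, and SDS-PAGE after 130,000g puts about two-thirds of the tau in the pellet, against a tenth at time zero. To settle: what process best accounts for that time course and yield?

An oxidised monomer entering this reaction keeps its disulfide, since no reductant is present and few free thiols are available for exchange. It binds heparin quickly and then either meets a fibril end or joins other monomers in a new nucleus. Sonication has supplied many ends, built from the same form of tau, so addition can begin immediately.

Heparin-driven nucleation is the competing route. To explain the result, it would have to generate substantial fibril mass from the first readings, at 10 µM and without stirring. Such nucleation normally shows a lag, and these conditions are much less favourable than the concentrated, stirred starting reaction. Its contribution is probably small, as a seed-free reaction could confirm.

The monomer might instead pellet in an amorphous heparin complex. However, rapid complex formation would raise the time-zero pellet, which holds only the tenth expected from seeds, and would poorly explain the progressive thioflavin rise.

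Seeded elongation therefore best accounts for the result. Existing ends recruit oxidised monomer without a lag, and growth slows as available monomer falls or ends become inactive. After subtracting the seeds, roughly 60 to 65% of the added monomer has become fibrillar.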